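When does a blank in the data mean that nothing was there? I have been reading about mapping transposons, mobile pieces of DNA, in pooled plants. Each insertion has two ends, yet PCR and sequencing often recover only one, probably because neighbouring sequence affects amplification and alignment. Demanding both ends throws out genuine insertions.

Capture-SELEX has a similar hole. It finds RNA switches by docking them on a short complementary strand and collecting those that a ligand releases. An RNA that folds over its docking site washes away beforehand, even if it is the best switch. In both methods, a molecule's own sequence affects its chance of being counted, and repetition preserves the handicap.

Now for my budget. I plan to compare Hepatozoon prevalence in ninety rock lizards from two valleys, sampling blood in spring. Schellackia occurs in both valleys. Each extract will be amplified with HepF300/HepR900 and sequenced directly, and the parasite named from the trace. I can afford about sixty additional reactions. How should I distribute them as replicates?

Replicates would help with random failures, but my primers are another selective gate. A co-infected extract is the mixed pool, and Hepatozoon corresponds to the unread insertion end or the undocked RNA. Agreeing replicates could all omit it. Prevalence would read low, and a valley with more Schellackia could falsely seem to have less Hepatozoon.

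The analogies don't tell me the direction. It is a known property of HepF300/HepR900 that, despite their intended target, they favour eimeriorinids like Schellackia in mixed infections and can yield a spotless trace. So every such read goes down as Hepatozoon undetermined, and the spare reactions go first to retesting those animals with the hemogregarine-specific HEMO pair. If a valley has N lizards, P positives and U still unresolved, I will report detected prevalence from P/N to (P+U)/N.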